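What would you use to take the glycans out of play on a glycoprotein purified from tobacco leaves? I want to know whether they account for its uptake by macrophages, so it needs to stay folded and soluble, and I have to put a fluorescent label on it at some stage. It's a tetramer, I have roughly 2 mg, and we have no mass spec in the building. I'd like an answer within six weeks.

I'd use periodate oxidation, backed by mannan competition on the untreated protein. Plant core α1,3-fucose blocks PNGase F, and PNGase A works poorly on folded proteins. If yours is ER-retained, though, try Endo H under native conditions first, since it removes oligomannose glycans more gently.

Pilot 50 µg portions with 2, 5 and 10 mM fresh sodium periodate in acetate at pH 5.5, for an hour on ice in the dark. Quench with glycerol, desalt into cold buffer at pH 8, and immediately reduce with 10 mM sodium borohydride for 30 minutes to limit aldehyde crosslinking. Choose the mildest condition that removes ConA or anti-HRP reactivity on a blot (anti-HRP recognises plant fucose and xylose), then treat 400 µg alongside a mock without periodate.

Periodate can also oxidise methionine and cysteine, so check the tetramer by size exclusion and its folding by activity or thermal shift. Label afterwards to spare the dye, using Alexa Fluor 488 NHS ester and matching the labelling ratios. Crosslinking uses up amines, so if a pilot portion labels poorly, label before oxidising.

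Compare uptake at about 10 µg/mL for 30 to 60 minutes, with and without 2 mg/mL mannan, including a 4°C control. Confirm that your macrophages express CD206, as common lines often have little. If oxidation and mannan reduce uptake similarly, glycans are very likely responsible.

Uptake that persists or rises doesn't rule glycans out. Sugars without vicinal diols survive periodate and might become more accessible to another receptor, such as macrophage galactose lectin if your protein carries galactose. In that case, test the oxidised protein against mannan and 50 mM GalNAc separately.

This should take about four weeks. Run the competition first, since it remains informative even if oxidation damages the protein.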